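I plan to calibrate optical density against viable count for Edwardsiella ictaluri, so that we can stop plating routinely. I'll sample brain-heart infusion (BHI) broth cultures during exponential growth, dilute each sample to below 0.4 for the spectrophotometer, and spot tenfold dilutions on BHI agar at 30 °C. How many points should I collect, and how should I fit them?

The usual concern is that absorbance stops being linear in dense samples, but diluting below 0.4 takes care of that.

Your other axis assumes that a cell which thrives in a populous broth will also multiply by itself on a surface. Yet a population can neutralize stresses that stop a single cell, and serial dilution strips away that protection just where you want to count.

E. ictaluri may behave this way on ordinary BHI agar, where it can give patches instead of separate colonies. Peroxide in the medium is probably responsible. You would get unreadable spots, or too few cells per absorbance unit, and every later estimate would inherit the error. Its size hasn't been established, so you couldn't correct for it in the fit.

Pour all the calibration plates with bovine liver catalase at 100 U/mL, which brings back separate colonies. For a powder of 2,500 U/mg, that is 40 mg per litre, freshly dissolved, filter-sterilized and added at 45–50 °C. Confirm that counts fall about tenfold per dilution, and recheck at 48 hours to choose a stable reading time. Any selective medium you adopt later should be measured against this agar, because plain BHI is an unreliable standard. Then take about six densities from each of three cultures, and regress the catalase-plate counts on dilution-corrected absorbance.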